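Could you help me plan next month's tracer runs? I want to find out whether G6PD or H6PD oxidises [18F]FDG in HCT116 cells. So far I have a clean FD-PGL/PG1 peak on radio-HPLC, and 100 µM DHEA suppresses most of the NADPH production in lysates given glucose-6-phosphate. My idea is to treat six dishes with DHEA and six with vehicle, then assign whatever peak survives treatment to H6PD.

Your DHEA was validated with glucose-6-phosphate, whereas your peak comes from FDG-6-phosphate. Inhibition with the first does not tell you which way products of the second will move. DHEA can enlarge FD-PGL/PG1 and roughly double or triple uptake, even where G6PD knockdown removes most of the peak and H6PD knockdown hardly touches it. Your design could thus credit H6PD with G6PD's product. Substrate-dependent drug action, greater supply and slower product removal are all possible explanations.

I would proceed as follows.

1. Give lysates each substrate separately, with and without inhibitor. Begin at 30 mM substrate and 0.6 mM NADP+, and follow absorbance at 340 nm. A flat FDG-6-phosphate trace does not exclude G6PD activity in cells.
2. Compare vehicle, DHEA and the unrelated G6PDi-1 in cultures, adding them an hour before or alongside tracer. Label for an hour in 1 g/L glucose.
3. Knock down G6PD and H6PD in separate dishes, with a non-targeting control. Immunoblot both proteins to choose the labelling time, usually around 72 hours. This is the decisive experiment, because both drugs can agree with each other and still oppose the knockdown.
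4. Extract in cold 3:1 methanol and buffered saline. Run strong anion-exchange radio-HPLC with a phosphate gradient and enzymatically prepared standards. Pool lactone and acid, since the lactone hydrolyses spontaneously.
5. Keep peaks at least five times background and divide each area by their sum. Multiply that fraction by uptake per cell to estimate the amount.
6. Assign the peak to an enzyme only if its knockdown lowers it. Look at FDG-1-phosphate too, as a parallel rise suggests wider metabolic changes. A larger FD-PGL/PG1 peak demonstrates neither failed inhibition nor faster native glucose flux.

Treat the predicted rise as provisional. It rests on limited culture work without animal confirmation, and other laboratories' results are mixed, including on whether H6PD supports uptake. Let steps 2 and 3 settle it for HCT116.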